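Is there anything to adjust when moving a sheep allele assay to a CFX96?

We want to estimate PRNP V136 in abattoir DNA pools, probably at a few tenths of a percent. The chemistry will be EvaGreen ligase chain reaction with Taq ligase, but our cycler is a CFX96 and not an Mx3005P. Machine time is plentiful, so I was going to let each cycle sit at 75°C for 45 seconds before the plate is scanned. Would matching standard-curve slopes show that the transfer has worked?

Best answer: No, because the slope can survive a real loss of sensitivity. On the Mx3005P, holding for 40 seconds instead of 30 leaves this assay's efficiency untouched, yet wild-type signal arrives roughly two cycles sooner and the lowest detectable and quantifiable frequencies roughly triple. That hasn't been established on your cycler, but a brief hold costs so little that you should drop the 45 seconds now.

Program the shortest 75°C step that gives dependable readings across the plate. Remember that the wells also stay hot during the scan itself.

To assess the transfer, measure the limits on your own machine. Regress the standards' Ct on log10(frequency) to get intercept a and slope b. Run about 25 wild-type samples to get a mean Ct, m, and a standard deviation, s. Your detection limit is 10^((m − 3s − a)/b), and your quantification limit is 10^((m − 10s − a)/b). Verify accuracy with genomic mixtures of known composition. If the limits lie below the frequencies you need, start on the abattoir samples. Otherwise, make smaller pools so that each carrier contributes more.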